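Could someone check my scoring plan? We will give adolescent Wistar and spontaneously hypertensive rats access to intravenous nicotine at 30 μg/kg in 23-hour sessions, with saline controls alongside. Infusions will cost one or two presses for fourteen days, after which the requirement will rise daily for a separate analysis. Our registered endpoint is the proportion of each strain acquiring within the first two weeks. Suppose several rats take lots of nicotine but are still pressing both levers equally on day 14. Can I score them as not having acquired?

Yes. For your endpoint, those rats are non-acquirers.

There is a situation in which that would deserve more thought. Some adolescent rats take considerable nicotine with no reliable lever preference while infusions are cheap, and go on to discriminate when the requirement rises. Counting them narrows the acquisition gap between your two strains. That matters when the question is who qualifies given further testing, or when early failures are dropped from a demand analysis.

You, however, registered acquisition within the first two weeks. A rat that first discriminates on day 18 has missed that deadline, and nothing it does afterward can change who met it. Score in the ordinary way:

1. Take the latest three consecutive sessions within the deadline, which are days 12 to 14.
2. Average each saline control's infusions over those sessions. Calculate the upper 95% confidence limit of the control mean as mean + t × SD/√n, where n is the number of controls and t is the two-sided 95% value for n − 1 degrees of freedom.
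3. For each nicotine rat, calculate mean infusions and the average active-to-inactive press ratio over the same days.
4. Count a rat as acquiring if its infusions exceed the saline limit and its ratio is at least 2:1. A rat that misses either condition does not count.
5. Divide acquirers by the number assessed in each strain, and report the difference between strains with a confidence interval.

Show intake for all animals too, so readers can see that missing the criteria need not mean taking little nicotine. Who enters your separate escalation analysis is its own decision, and keeping the heavy takers for that will leave this endpoint untouched.

Close the count on day 14 and report it as the proportion acquiring within two weeks.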